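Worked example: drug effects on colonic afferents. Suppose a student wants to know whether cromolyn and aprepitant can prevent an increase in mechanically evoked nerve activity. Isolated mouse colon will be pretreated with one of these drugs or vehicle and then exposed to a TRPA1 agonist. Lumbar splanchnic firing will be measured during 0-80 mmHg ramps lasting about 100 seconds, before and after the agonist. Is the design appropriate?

It is. Brief ramps mislead when drugs aimed at substance P are tested in unsensitised mouse colon. There, neither drug detectably lowers firing, and revealing their effect calls for slow filling to 120 mmHg.

This student, however, is applying a TRPA1 agonist. Brief ramps detect both the extra firing that it causes and the prevention of that increase by cromolyn or aprepitant pretreatment. The student should keep the planned ramps, calculate the change in response after the agonist, and compare that change between each drug group and the vehicle group.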